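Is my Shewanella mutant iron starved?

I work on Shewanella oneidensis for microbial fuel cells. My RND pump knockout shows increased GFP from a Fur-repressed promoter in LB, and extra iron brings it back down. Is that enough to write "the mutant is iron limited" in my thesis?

Not yet. In efflux-deficient *Vibrio cholerae* in LB, the envelope stress regulator CpxR raises *hutA* while other Fur targets remain unchanged. Adding iron silences Cpx, as does removing siderophore synthesis, so your rescue fits either explanation.

*Shewanella* may differ, so test it. Measure knockout-to-parent ratios for several Fur targets from separate operons, then repeat with *cpxR* deleted from both strains. Several increases surviving that deletion support Fur derepression. A lone increase that disappears indicates Cpx, with no evidence of iron limitation in LB.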